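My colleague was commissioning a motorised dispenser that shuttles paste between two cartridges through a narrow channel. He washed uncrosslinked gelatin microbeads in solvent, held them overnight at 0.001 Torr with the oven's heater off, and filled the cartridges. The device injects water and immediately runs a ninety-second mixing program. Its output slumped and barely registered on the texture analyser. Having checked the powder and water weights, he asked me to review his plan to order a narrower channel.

The telling detail is the night at 0.001 Torr, followed by a program that allows no time for wetting. Even with the heater off, high vacuum can slow the beads' uptake of water. This dispenser, like a pair of hand syringes, builds a gel by shearing hydrated surfaces together. Much of its run probably passes before those surfaces are ready, and a narrower channel would leave the powder just as hard to wet.

Before ordering anything, he should run three cartridges immediately and three after 60 minutes in water, keeping strokes, trapped air and bead size equal. If the rested paste is firm, he should retain that pause for this powder.

For immediate dispensing, he should dry fresh beads in a thin, ventilated layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Once their weight is steady, he should seal them without any pumping down. A 20 µL water drop should sink in within about a second. The evidence comes from syringe mixing of one gelatin, so he should verify stiffness on his own device.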